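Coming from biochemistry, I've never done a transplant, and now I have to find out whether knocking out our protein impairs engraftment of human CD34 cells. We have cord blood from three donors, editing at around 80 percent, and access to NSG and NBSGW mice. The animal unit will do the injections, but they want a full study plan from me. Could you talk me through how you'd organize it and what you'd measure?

I'd compare knockout with safe-harbour-edited cells within each donor, using NBSGW mice, which need no irradiation.

1. Allow five females, aged 6 to 8 weeks, per arm per donor (30 total), randomized and scored blind. Specify welfare monitoring and humane endpoints.
2. Pilot the dose, since saturation hides defects. Start around 50,000 viable cells intravenously, 24 to 48 hours after editing, saving some for sequencing, protein confirmation and colony assays.
3. Bleed at weeks 8 and 12 for human versus mouse CD45.
4. At week 16, measure marrow and spleen chimerism (marrow is your primary endpoint), plus CD19, CD33 and CD34.
5. Compare knockout allele frequency with input, because unedited cells can mask a defect.

Treat donors as your biological replicates, confirm with a second guide, and freeze marrow for secondary transplants.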